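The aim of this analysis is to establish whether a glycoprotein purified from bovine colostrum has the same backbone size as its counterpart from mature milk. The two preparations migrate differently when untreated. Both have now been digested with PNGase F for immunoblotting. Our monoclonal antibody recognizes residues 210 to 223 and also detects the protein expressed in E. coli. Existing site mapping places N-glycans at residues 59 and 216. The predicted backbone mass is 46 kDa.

Occupied site 216 falls within the antibody's epitope. After PNGase F, this position will be a negatively charged aspartate, whereas the bacterial protein retains asparagine. Detection of the bacterial form therefore gives no assurance about our digests, and both digested lanes could be faint or blank.

Backbone size will accordingly be read from a total-protein gel, with an enzyme-only control, and confirmed on a second blot using an antibody to a region distant from both glycans. The original monoclonal will be run alongside. EndoH digests will be assessed separately, because they keep the asparagine and may stay visible, but will not reach backbone size if complex glycans are present.

A band seen by stain and by the second antibody alone will be scored as failed recognition by the original monoclonal. If neither antibody gives a signal, transfer will be checked. Degradation or loss will be suspected when the stained band also disappears. Few antibodies have been characterized for this behavior, so these controls will decide whether ours is affected.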